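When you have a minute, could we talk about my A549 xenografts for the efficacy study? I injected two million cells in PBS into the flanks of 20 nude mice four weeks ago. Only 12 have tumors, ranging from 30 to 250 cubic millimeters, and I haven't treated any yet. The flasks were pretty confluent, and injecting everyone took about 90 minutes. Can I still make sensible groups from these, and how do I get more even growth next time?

You can probably salvage a pilot, but 12 mice with that spread won't support a convincing efficacy study. Measure again in three or four days and enroll steadily growing tumors at about 80 to 250 cubic millimeters. Pair them by size and randomize to vehicle or treatment, adding smaller ones as they qualify. Analyze growth against each starting volume.

The likeliest problem is cells deteriorating and settling during 90 minutes in PBS. If the failures were mostly injected late, that supports it. Keep cells on ice, prepare batches you can inject within 30 minutes, and mix before loading each syringe. Check that viability exceeds 90% before and after.

Confluence probably contributed, so harvest at 70 to 80%, using low-passage, mycoplasma-free cultures. Two million A549 cells without matrix is also on the low side. I'd use five million in 100 microliters of cold 1:1 PBS and Matrigel, in mice aged six to eight weeks. Advance a 26-gauge needle a centimeter under the skin and pause before withdrawing to limit leakage.

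Implant about 30% extra mice and randomize at 100 to 150 cubic millimeters. If take remains poor, try a fresh cell stock or NSG mice.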